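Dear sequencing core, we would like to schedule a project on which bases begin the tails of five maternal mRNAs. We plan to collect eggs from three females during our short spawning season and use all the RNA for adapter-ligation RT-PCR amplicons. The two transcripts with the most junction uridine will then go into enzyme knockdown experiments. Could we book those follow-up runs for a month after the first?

Thank you for the outline. Your calendar commits you to a follow-up on the strength of one assay. Replicates within an assay inherit its distortions together, so they can make a classification seem much safer than it is. Aging researchers face something similar when a treatment is confidently classed as slowing aging in one cohort, only for the label to fail in another.

Your three females will capture biological variation, but as far as method goes they amount to one cohort. Ligation-PCR can make uridine look as common as adenosine at the start of a tail when other approaches show little excess. This is unexplained and documented for only a few transcripts, and junction uridine can be real. Still, you could spend the season chasing an enzyme for a technical signal, with no RNA left to check it.

We cannot exclude that by reprocessing your reads, so please schedule independent libraries before the knockdowns. Hold back RNA from each female for ribodepleted RNA-seq, and we will aim for a few dozen reads across each transcript's UTR–tail junction. Sanger clones would not substitute, as they share the ligation and PCR. We will send counts for both methods, showing whether uridine occurs, how often and where. Book the follow-up for those transcripts whose frequency and position agree.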